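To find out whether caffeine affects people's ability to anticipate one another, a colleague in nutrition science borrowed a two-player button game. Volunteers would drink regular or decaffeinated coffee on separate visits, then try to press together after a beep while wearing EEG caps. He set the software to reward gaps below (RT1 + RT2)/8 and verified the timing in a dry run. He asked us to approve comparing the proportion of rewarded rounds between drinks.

The comparison would be ambiguous, because this rule rewards two people who each react as fast as they can. Their times can be similar enough to win most rounds with no anticipation at all. If caffeine made reactions more uniform, it could appear to improve cooperation.

The main revision is to make haste costly. Express each response time in seconds from beep onset. Below 1.6 s, calculate A = (exp(RT) − 1)/2.5, and from 1.6 s upward, let A = RT. Reward a round only if |RT1 − RT2| < (A1 + A2)/8. The tolerance then drops from 75 to 35 ms for presses at 0.3 s, and from 250 to 172 ms at 1 s. The difference on the left must stay raw, because shrinking it as well would remove the penalty.

Volunteers also need to know that speed matters. On both visits, tell them to match their partner's moment, to think beforehand about how quickly to respond, and to expect a harder task if they respond fast. Reveal neither the calculation nor its breakpoint. A 5 s planning pause and a 6 s deadline leave room for deliberate timing. False starts and omissions should incur a penalty.

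Evidence for this adjustment is slim and differs among laboratories, so he should first compare pairs told to race with pairs told to coordinate. Racing will still win sometimes. If it wins equally often, he should narrow the fast margins further, keeping the curve nearly continuous.

He should counterbalance drink order, since performance can drift with experience. Because slow presses receive wide tolerances, he should report raw gaps and RT distributions beside rewards. Real partners should also outscore recombined volunteers who never played together.

For the EEG, subtracting those recombined pairs' coherence reduces shared task effects. Longer rounds alter the task frequency, so the band should come from the spectrum averaged over all conditions. The penalty is not known to increase coherence. Only an exact replication would justify the original scoring, accompanied by a count of how often pairs raced.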